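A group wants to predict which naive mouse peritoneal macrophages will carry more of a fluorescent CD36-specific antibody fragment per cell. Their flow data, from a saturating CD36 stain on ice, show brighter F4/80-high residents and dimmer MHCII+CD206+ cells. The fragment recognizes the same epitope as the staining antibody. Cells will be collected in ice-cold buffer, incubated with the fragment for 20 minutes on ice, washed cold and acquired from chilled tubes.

Measured intensity is I = B + kS, where B is background, k is signal per receptor and S is surface CD36 during staining. For fatty acid uptake at 37 °C, this can rank subsets backwards, plausibly because MHCII-high cells gain surface CD36 within 20 minutes of warming.

Here the cells remain cold and the outcome is binding, so the fragment encounters the same S. Specific binding is therefore proportional to I − B. Subtract each subset's background and divide the resident value by the MHCII+CD206+ value within each mouse, which cancels k. The brighter residents should bind more fragment.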